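Read hastily, undiminished red light from macrophages infected with fluorescent parasites means that a drug has failed. Yet some plant flavonols add light themselves, probably because compound retained in the cells fluoresces, and so their potency is understated. In general, a detector sums all sources within its range, whichever one the experimenter intended.

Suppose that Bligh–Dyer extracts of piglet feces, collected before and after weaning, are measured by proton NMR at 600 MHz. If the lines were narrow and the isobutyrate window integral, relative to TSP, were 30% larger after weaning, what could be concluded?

An integration window also accepts signal from any source, so a change in the surrounding material can pass for a change in the target. Isobutyrate corresponds to the parasites, and extract residue to the flavonol. More residue after weaning could explain the rise.

No increase is yet established. Bligh–Dyer fecal extracts can carry broad background at 1–5 ppm beneath narrow lines. In piglets this is a suspicion, to be tested by overlaying equally scaled spectra and looking for diverging baselines. Pass fecal water from both ages through 3 kDa filters, rinsed ten times, at 14,000 × g for 30 minutes at 4 °C. Subtract a local-minimum baseline from the extract spectra, tuning its width against these filtrates, and accept the rise if it survives at nearby widths and appears in the filtrates too.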